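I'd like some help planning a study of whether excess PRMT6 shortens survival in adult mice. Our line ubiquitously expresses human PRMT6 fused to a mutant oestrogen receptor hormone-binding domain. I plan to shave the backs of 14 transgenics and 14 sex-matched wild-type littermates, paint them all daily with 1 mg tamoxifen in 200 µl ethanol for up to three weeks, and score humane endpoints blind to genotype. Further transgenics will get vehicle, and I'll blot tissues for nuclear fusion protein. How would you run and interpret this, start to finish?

I'll follow the tamoxifen first. The ethanol evaporates, leaving roughly 40 mg/kg on a 25 g mouse. Some stays on the skin, while some is absorbed or swallowed during grooming, and the liver converts part to active 4-hydroxytamoxifen. I therefore expect systemic activation. Some also reaches cagemates and bedding, so I'd house vehicle animals separately.

Could the dosing itself kill? It may cause irritation and weight loss, but this dose is usually tolerated, and the wild types receive it too. Toxicity alone could not produce deaths concentrated in transgenics.

Next, the ligand releases the fusion from Hsp90, allowing nuclear accumulation. Protein can leak during fractionation or degrade after death, so I'd blot fresh tissue from separate animals at an early, fixed time, with compartment markers and H3R2me2a as an activity readout.

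I'd run it as planned, weighing daily, predefining humane endpoints, censoring survivors at day 21, comparing Kaplan–Meier curves by log-rank test and performing necropsies. Earlier endpoints in treated transgenics, with both control groups healthy and nuclear fusion increased, would show that activating excess PRMT6 fusion shortens survival. Attributing that to methylation would need a catalytically inactive line. No difference, despite confirmed activation, would argue only against a large effect within three weeks.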